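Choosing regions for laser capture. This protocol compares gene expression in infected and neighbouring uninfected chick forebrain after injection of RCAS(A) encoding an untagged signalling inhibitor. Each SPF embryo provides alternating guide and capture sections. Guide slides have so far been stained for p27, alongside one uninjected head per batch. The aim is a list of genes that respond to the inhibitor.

The usual first move is to cut out p27-positive patches, which risks pooling uninfected tissue into the infected sample.

1. Set those outlines aside. Endogenous Gag is common in SPF embryos, mimics clones and varies between flockmates, so a blank head clears no other embryo.
2. Label guides with subgroup A-specific envelope antiserum or a subgroup-specific gp85 probe, because the endogenous loci are E.
3. Verify that known infected tissue labels and uninjected Gag-positive tissue does not, since antiserum evidence is limited.
4. Capture by envelope boundaries, confirming inhibitor expression separately.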